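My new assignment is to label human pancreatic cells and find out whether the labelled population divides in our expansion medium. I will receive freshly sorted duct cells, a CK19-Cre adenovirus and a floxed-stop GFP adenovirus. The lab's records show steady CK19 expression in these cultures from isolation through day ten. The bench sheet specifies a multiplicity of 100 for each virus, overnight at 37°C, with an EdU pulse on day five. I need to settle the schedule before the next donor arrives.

The first thing I want to establish is whether the promoter driving Cre will stay active long enough to flip the reporter. That becomes a problem with Amylase-Cre in human acinar cells. They lose their identity quickly at 37°C, and the promoter fades during delivery. For those cells, I would transduce overnight at 4°C, then wash and rewarm for expression.

Here I have duct cells and a CK19 driver, and CK19 stays steady for ten days under our conditions. There is no disappearing expression for cold to preserve. The warm protocol fits, and I will follow it.

1. I will count viable cells on arrival and set aside a sample to confirm ductal purity by staining.
2. I will wash the rest and distribute them in our usual transduction medium.
3. For each virus, I will multiply the cell count by 100 and divide by the infectious titre to get the stock volume.
4. Alongside the wells receiving both vectors, I will prepare the normal controls. Untransduced cells will show autofluorescence, reporter alone will show leakiness, and constitutive GFP will show delivery.
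5. Everything will go into the 37°C incubator overnight.
6. In the morning I will wash away the virus, assign wells to expansion or standard medium, and feed them every other day thereafter.
7. On day five I will give all wells the same EdU pulse, fix them, and stain for EdU, GFP, CK19 and nuclei.

Green cells divided by nuclei will give me labelling efficiency. EdU-positive green cells divided by all green cells will give me the fraction of the labelled population making DNA during the pulse. I will compare that fraction between media within each donor, scoring the images without knowing the condition. I can book the incubator for the night of arrival and leave the bench sheet as it stands.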